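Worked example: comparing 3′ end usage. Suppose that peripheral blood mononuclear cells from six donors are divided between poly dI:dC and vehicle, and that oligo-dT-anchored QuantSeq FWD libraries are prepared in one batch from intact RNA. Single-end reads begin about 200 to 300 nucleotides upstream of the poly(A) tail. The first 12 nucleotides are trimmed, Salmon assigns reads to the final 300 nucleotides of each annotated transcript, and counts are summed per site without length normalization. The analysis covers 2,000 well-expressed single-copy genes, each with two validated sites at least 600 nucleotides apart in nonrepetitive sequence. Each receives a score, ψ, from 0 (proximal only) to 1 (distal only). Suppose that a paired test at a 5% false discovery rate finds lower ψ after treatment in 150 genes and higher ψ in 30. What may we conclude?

Let's follow one transcript through. Oligo-dT captures its tail, and it yields roughly one fragment whatever its length, so we are right to skip length normalization. The read starts 200 to 300 nucleotides upstream, and trimming moves that start inward, keeping it inside our window.

Could the primer land on an internal A-rich stretch instead? It could, but reads outside our windows mostly drop out, the sites are validated, and both arms share the same sequences and library batch. That might offset individual scores, but it is unlikely to create a five-to-one directional imbalance.

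Next, could Salmon choose the wrong site without full alignment? It would need similar sequence in both windows. Ours are separated by at least 300 nucleotides, in single-copy, nonrepetitive sequence, so misassignment should be negligible. When we finally take the ratio, overall gene expression cancels, and pairing removes baseline donor differences.

We may conclude that poly dI:dC shifts relative 3′ end usage in 180 of the 2,000 genes, predominantly towards proximal sites, with 150 shifting proximally and 30 distally. We would expect roughly nine or fewer of those calls to be false. This describes steady-state RNA in the mixed cell population, leaving open whether cleavage choice, isoform stability or cell contributions changed.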